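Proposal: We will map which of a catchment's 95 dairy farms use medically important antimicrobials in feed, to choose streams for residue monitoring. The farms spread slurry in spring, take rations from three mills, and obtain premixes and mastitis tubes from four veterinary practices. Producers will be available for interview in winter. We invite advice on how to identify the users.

Review: The drugs arrive by more than one route, so choose sources that cannot all overlook the same one. Checks with a common limitation simply repeat each other's false negatives. Two antibody stains can both miss a protein present in mouse tissue, possibly because its shape hides it from each.

The tempting pair here is mill invoices and interviews. Veterinary premixes are absent from the first and may be omitted from the second, leaving relevant streams unmonitored.

Even identical lists from those sources would give only a minimum. Please budget for prescriptions and sales records from all four practices as well. Reconcile these with mill deliveries, ask producers explicitly about outbreak treatments, and map every farm with a purchase or reported use in any source.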